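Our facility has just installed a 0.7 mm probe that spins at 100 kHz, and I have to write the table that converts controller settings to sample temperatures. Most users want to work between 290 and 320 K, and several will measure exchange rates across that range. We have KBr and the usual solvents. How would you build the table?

Most people would measure ⁷⁹Br T1 and be satisfied if it followed the controller's increments. That proves nothing, because the sample's offset can change with the setting. T1 moves only about 0.5% per kelvin here, and its calibration ends near 296 K. It can report an interval half again too wide and land some 10 K from the KBr shift result.

Give your table three temperature columns, in kelvin, measured at three or more settings with the users' spinning rate and flows:

- For relaxation in seconds, invert T1 = 0.0145 + 5330/T² + 1.42×10⁷/T⁴ + 2.48×10⁹/T⁶.
- For the bromine shift in ppm, remove field drift and apply T = T_ref − (δ − δ_ref)/0.025, referenced to a slowly spinning rotor of known temperature.
- For neat methanol in a sealed rotor, apply T = 409.0 − 36.54Δ − 21.85Δ² (180–330 K), where Δ is the gap between its proton peaks in ppm.

Inspect offsets and intervals separately. Recommend the methanol column when another reproduces its interval to 1–2 K. If all three conflict, users should fit against each. Evidence across probes is mixed, so only your own columns will show whether yours is affected.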